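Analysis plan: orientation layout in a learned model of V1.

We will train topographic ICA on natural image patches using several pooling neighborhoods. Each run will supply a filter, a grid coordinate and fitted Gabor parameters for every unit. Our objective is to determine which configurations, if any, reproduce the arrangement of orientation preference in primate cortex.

The primary outcome will be orientation clustering in visual space. The grid represents cortex only under smooth global retinotopy, and topographic ICA is only locally retinotopic, so grid domains can coexist with salt-and-pepper mixing in the image.

We will map units at their fitted centers without smoothing. Each orientation class's divergence from even spatial coverage will be ranked against 10,000 equally sized uniform random sets. Only excess clustering that also exceeds orientation-shuffled controls will justify measuring domain spacing and pinwheels. Grid maps will appear for comparison only.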